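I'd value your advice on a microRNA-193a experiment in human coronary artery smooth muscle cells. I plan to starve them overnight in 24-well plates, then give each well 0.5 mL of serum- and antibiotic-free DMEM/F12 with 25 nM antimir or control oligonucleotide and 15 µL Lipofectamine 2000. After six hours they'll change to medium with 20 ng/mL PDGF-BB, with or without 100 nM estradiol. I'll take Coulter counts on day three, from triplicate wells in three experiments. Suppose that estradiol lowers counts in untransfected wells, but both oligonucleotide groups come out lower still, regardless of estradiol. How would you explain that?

The control oligonucleotide is the telling group. It shouldn't affect miR-193a, yet its counts fall just as the antimir's do, which points to something the two transfections share.

Could that simply be cell death? At 25 nM, the oligonucleotide is at an ordinary dose, but 15 µL of Lipofectamine 2000 is not. A 24-well transfection normally uses about 0.5 to 1.5 µL, so you'd be giving at least ten times that, for six hours, to starved primary cells without serum. That much cationic lipid should damage membranes and detach many of them. A day-three Coulter count can't distinguish cells lost at the start from cells that failed to divide, and a few injured survivors may respond poorly to either PDGF-BB or estradiol. Your untransfected wells escape this, so estradiol's inhibition shows there.

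I'd check whether the 15 µL was meant for a master mix or a larger dish. Then titrate roughly 0.5 to 1.5 µL per well, include lipid-only wells, and check viability and cell number at 24 hours. Repeat the experiment at a dose that inhibits the microRNA while leaving control-transfected cells responsive to estradiol.

The most likely explanation is Lipofectamine toxicity masking the estradiol effect, so those wells would tell you nothing about whether miR-193a mediates it.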